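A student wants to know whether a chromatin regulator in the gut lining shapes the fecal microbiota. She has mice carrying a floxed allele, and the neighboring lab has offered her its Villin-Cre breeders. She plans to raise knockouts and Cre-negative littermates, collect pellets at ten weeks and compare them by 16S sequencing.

Stool reflects the whole epithelium, including crypts that escape Cre.

**Why might borrowed breeders mislead her?** Escaped crypts keep secreting normally, probably masking effects.

**Which driver should she try?** She should try JAX 021504. It deletes Lsd1 completely, causing poor growth and diarrhea, whereas the constitutive Robine line spares roughly 10-40% of the epithelium and leaves mice looking healthy.

**What must precede cohort breeding?** Labs report mixed results, so she must check her allele. She should stain several knockouts for the protein throughout the small intestine and colon, proceeding only if almost no crypts are positive.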